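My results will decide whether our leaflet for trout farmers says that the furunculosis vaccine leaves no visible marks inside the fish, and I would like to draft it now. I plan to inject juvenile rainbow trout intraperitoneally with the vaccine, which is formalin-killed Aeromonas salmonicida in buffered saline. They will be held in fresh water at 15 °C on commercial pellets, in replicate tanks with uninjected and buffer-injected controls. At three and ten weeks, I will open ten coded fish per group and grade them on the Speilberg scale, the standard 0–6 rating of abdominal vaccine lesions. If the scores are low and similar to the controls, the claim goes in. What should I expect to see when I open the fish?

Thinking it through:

Severe vaccine adhesions are mostly associated with oil adjuvants, which hold antigen in the abdomen for months. Your vaccine has no oil, so organs bound together by granulomas are unlikely. The needle could leave a small mark, but a clean puncture should heal within weeks at 15 °C, and your buffer-injected fish will reveal any that remain.

The bacteria, however, stay irritating after they are dead. The saline is quickly absorbed, leaving formalin-fixed cells, rich in lipopolysaccharide, on the fat and the surfaces of the gut. Neutrophils and macrophages arrive, and fibrin leaks out and sticks neighboring surfaces together. Over the following weeks, that fibrin either dissolves or becomes fine fibrous strands. In salmonids, lingering inflammation also attracts melanin-containing macrophages, whose pigment can outlast the reaction. Your samples fall at 315 and 1,050 degree-days, so adhesions could be fading by the second while dark specks persist or are still developing.

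Would your scoring catch that? The lower Speilberg grades mainly describe adhesions, so a fish with free organs and visible pigment can score very low. Even a grade of one means that something was visible. Your rule could therefore be met by fish that contradict the leaflet.

The sample size adds to that risk. If one fish in ten were marked, you would find none among ten about 35% of the time. Ten clean fish remain compatible with roughly a quarter of the stock being marked, and farmers will open thousands.

Expect nearly clean controls and low scores in vaccinated fish, mostly zero to two, with a real risk of slight adhesions or dark spots even at ten weeks. I am confident that any lesions will be mild, but less sure how common they will be. Record pigment separately from adhesions in every fish, and hold off drafting "no visible marks" so that the wording can follow the actual counts. The claim you are most likely to earn is "only mild abdominal reactions at ten weeks."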